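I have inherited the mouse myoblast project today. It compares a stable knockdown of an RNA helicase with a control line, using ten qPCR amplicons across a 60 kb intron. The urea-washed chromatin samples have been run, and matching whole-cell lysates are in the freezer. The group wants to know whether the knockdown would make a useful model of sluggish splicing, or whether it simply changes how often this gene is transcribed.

I cannot assume the pellet is purely nascent. It may hold excised introns, and slow 5'-to-3' degradation would weight them toward the 3' end, cancelling the nascent gradient and making faster splicing resemble an initiation change. That is unlikely in a long mouse intron, but the lysates let me check.

I will run the same amplicons on total RNA, calibrate them against genomic DNA, and look at the control alone first. I expect a 5'-to-3' decline, meaning lariat degradation outpaces elongation. In that case, a knockdown/control total ratio climbing toward the 3' end points to slower splicing. A longer wait adds equal signal everywhere, which matters proportionally most where signal was lowest. Only a rising control would make me read that climb as faster splicing.

Next I will fit both ratio profiles with S(x) = F[(L − x)/v + 1/ks + fx/kd], for position x, length L, initiation F, elongation v, processing ks and lariat degradation kd. The retained fraction f is 1 in total RNA, with one fitted chromatin value for both lines.

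I still need polymerase profiling to constrain v, and I must test whether slower lariat degradation could explain any rise.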